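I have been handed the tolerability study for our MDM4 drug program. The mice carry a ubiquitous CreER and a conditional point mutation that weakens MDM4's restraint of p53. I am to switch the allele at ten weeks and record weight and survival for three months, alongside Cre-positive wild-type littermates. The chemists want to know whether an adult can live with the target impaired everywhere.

These mice will have p53 on a hair trigger, so my injection route matters. Intraperitoneal tamoxifen in oil could injure only the mutants' intestines, making a tolerable target look lethal. Healthy littermates would not exclude that, since the damage requires both allele and injection. I'll get subcutaneous dosing approved and give mice over 20 g 3 mg, then 2 mg daily for three days. The precedent is thin and concerns E3-dead MDM2, so I'll pilot first, checking weight, gut histology and recombination. If mutants sicken, I'll compare routes at matched dose and switching.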